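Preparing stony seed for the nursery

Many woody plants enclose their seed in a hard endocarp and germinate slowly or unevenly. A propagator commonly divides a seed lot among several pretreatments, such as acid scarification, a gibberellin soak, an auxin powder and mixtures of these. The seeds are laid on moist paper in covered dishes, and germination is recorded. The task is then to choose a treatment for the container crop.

A ranking obtained in closed dishes can reverse in watered, draining soil. Gibberellin alone may fail, while a combination containing apparently useless or harmful steps succeeds. One untested explanation is that irrigation removes the hormone before enough penetrates an unscarified endocarp.

Therefore, discard no component yet. Using production containers, soil and watering, sow about 70 seeds each of untreated seed, every single treatment, acid plus gibberellin, and the full combination. Choose by live seedlings per seed sown after at least two months. Evidence for the reversal is limited, and this test shows whether it affects your species.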